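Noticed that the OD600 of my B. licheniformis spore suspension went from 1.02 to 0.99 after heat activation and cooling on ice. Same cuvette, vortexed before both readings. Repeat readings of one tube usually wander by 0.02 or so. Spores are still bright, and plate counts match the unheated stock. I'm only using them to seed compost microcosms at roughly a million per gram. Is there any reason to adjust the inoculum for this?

No, use the inoculum as planned. A drop of 0.03 is barely more than your usual reading scatter, and bright spores with unchanged plate counts show that they came through the heating fine. Even a real 3% difference would be far smaller than the variation in recovering spores from compost.

Work out the dose from your plate count, and vortex just before seeding each microcosm, since spores settle on standing.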